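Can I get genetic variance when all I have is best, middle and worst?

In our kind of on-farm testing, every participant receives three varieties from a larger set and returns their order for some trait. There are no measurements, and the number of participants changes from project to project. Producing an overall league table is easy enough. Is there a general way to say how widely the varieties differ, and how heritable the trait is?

Yes, provided there are enough upsets. How often a weaker variety beats a stronger one is your only evidence of the distance between them. When varieties differ widely and farms are few, the top and bottom entries get huge variances. A routine weighted analysis gives them next to no influence and returns too small a genetic SD.

So count farms per variety first. Roughly 30 are generally adequate where the genetic to residual SD ratio is under two. From about two upward, it can take more than 100.

The calculation has two stages.

In the first, estimate variety means m using a Thurstonian model, which treats each ranking as the order of hidden values with normal errors. Set the error variance to one and a reference mean to zero. Invert the observed information for the covariance matrix. Then give each variety a quasi-variance q by minimizing Σ[log(qi + qj) − log Var(mi − mj)]² across all pairs.

Pause here to plot q against m and identify entries that always won or always lost, whose estimates are not finite. A shallow bowl is fine. Very steep walls suggest underestimation, whatever the optimizer says about convergence. Dropping the offenders cuts off the same tails, so either collect more rankings or stay with your league table.

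In the second stage, fit m = intercept + random variety effect + error by REML, weighting by 1/q. The variety component Vg is the genetic variance relative to the residual variance. Cullis heritability equals 1 − v/(2Vg), where v averages the prediction error variances of variety differences. Expect less than measurements would give, and distrust values below about 0.25.

Finish by simulating your design, ranking the simulated values and repeating both stages while tracking bias and failures. Try true SDs above the fitted one, since a low estimate can make your replication seem sufficient. This matters because the farm counts come from idealized 20-variety simulations, and field checks cover only small ratios.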